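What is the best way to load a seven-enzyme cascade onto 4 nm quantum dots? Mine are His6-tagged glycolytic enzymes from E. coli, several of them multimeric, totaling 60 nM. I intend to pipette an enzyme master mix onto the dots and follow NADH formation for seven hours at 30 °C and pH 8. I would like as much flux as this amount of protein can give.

Keep the enzymes separate and add them in the order they act, with fresh dots before each one. Into buffer, pipette a seventh of the dots and then enzyme one. Mix gently, leave for 10 minutes, and repeat for the other six. Rest the clusters in the dark at 4 °C for 3 hours or more before supplying substrate and cofactors.

Multimeric tagged enzymes cross-link the particles, and the sequence of additions affects flux. On nanoplatelets, pathway order beats a master mix, while going backward does worse. With dots like yours, portioning improves on ordered addition alone.

Be sure to titrate the dots too. At your enzyme concentration, expect around eight times as much product at 25 nM as at 0.63 nM. Ratios simulated from on-particle kinetics can nearly double output. Hard shaking costs flux, so mix for just 3 seconds before each minute's reading.

The benefit of ordering varies between labs. Check yours with three independent preparations each of forward, backward, master-mix and portioned assemblies, equally dosed and incubated, plus a dot-free control. Spend the extra hour routinely unless the gain over your master mix is lost in the scatter between preparations.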